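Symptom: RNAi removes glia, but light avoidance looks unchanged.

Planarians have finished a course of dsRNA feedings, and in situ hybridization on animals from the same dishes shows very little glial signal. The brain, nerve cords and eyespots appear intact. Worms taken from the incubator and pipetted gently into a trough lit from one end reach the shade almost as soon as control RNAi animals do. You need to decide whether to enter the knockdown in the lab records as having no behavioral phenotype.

An entry of "no phenotype" would treat success at rest as proof of normal function. Glia-depleted worms can navigate well when rested, yet arrive late or never after sustained stimulation that controls tolerate. A few seconds of vibration cannot be assumed to reveal this. Test as follows.

1. Try the conditions in step 3 on spare controls. If their phototaxis suffers, make the treatment milder.
2. Film a five-minute baseline for both groups, starting at the center of the trough with room light blocked.
3. Shake both groups continuously for 20 minutes in planarian water, using an orbital shaker at 50 to 100 rpm with an LED lamp shining directly on them from 25 to 30 centimeters. Use identical dishes and volumes, and verify that the water stays at the same temperature.
4. Film them again straight away, without dark acclimation. Recovery time is unknown, so stagger the dishes to give each the same short transfer delay.
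5. Record positions every minute, giving darker positions higher scores. Retain worms that never reach the shade.
6. Compare each group's mean with the midpoint using one-sample t-tests with Bonferroni correction, leaving out time zero.
7. Compare the groups directly, and estimate (knockdown after − knockdown before) − (control after − control before), accounting for repeated measurements and batches. A negative value points to a deficit exposed by stimulation.
8. Run some worms twice without shaking to check whether repetition alone changes behavior.
9. Inspect speed and heading to distinguish weak movement from poor orientation, then confirm glial loss in the tested animals.

The evidence for this approach is limited, and partial depletion may produce a smaller effect. Glia may be needed to clear transmitters and waste during prolonged activity, but that explanation is untested. Check where else your gene is expressed, since another tissue could be responsible for a deficit.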